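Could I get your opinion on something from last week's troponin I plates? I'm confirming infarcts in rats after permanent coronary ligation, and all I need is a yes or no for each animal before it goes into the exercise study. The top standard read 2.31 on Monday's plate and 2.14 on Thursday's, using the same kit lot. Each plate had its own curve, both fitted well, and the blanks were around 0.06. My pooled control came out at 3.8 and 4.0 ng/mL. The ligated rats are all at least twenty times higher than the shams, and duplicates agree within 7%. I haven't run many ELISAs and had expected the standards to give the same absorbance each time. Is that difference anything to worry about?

No, that's normal. The top standards differ by about 7%, and absorbance routinely shifts that much between days with small changes in room temperature, washing and substrate development time. That is why each plate gets its own curve: the standards and samples shift together, so the calculated concentrations stay comparable.

Your pooled control is the best check, and 3.8 versus 4.0 ng/mL is a difference of about 5%, comfortably within the 15 to 20% usually accepted between plates. The low blanks, good fits and close duplicates all say the assay is working. With ligated rats at least twenty times higher than shams, variation this small can't change a yes or no call, so there's no need to repeat either plate. Go ahead and enroll the animals.

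For future plates, keep reading samples against their own plate's curve and run a fresh aliquot of the same pooled control each time. Log its concentration, and investigate only if it strays more than about 20% from its usual value.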